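A touch researcher would naturally assume that a genetic label for Merkel cells in skin also finds them in the mouth. Yet there, the mouse driver Atoh1-CreERT2 can label mostly other cells. These respond to pressure too, so their signals get credited to Merkel cells. A label's selectivity belongs to the setting where it was tested.

**Exercise**

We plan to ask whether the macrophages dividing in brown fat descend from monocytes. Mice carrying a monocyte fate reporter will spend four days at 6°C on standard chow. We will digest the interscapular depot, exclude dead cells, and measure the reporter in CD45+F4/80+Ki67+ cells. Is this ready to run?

**Solution**

The plan carries a lone identity marker into new conditions, where unrecognised cells may supply the very response being measured.

F4/80 corresponds to the driver, and Ki67 to the pressure response. The unexpected cells are monocyte-derived dendritic cells, which express F4/80 and expand in cold brown fat. Transcript evidence suggests that dendritic cells account for most immune proliferation there. Since monocytes produce both cell types, reporter-positive cycling cells would probably be misread as dividing macrophages.

The plan must establish what the cycling cells are before asking where they came from. After excluding eosinophils and monocytes, identify macrophages with CD64 and MerTK together. Identify dendritic cells among the remainder with CD11c and MHCII, adding CD11b and CD209a for the monocyte-derived subset. Back-gate Ki67+ cells onto these markers, and only then read the reporter within each subset.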